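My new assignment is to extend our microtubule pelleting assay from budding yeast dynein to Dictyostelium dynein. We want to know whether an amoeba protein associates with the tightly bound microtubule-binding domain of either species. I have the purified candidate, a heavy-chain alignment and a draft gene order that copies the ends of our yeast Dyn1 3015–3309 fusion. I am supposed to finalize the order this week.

I shouldn't copy those ends. In yeast they produce the weak 89:82 stalk register, just four residues away from 85:82. Poor partner recruitment could then look like a species difference when it really reflects conformation.

My yeast reference will be Dyn1 3097–3220, joined without linkers between 23 outgoing and 29 returning residues of the seryl-tRNA synthetase coiled coil. For possible stalk contacts, I'll also order 3019–3309 with K3077C/A3250C, cross-link it and keep it away from reducing agents.

The alignment will suggest an equivalent amoeba graft, but I can't assume that either the numbering or the behavior transfers. Each protein therefore gets a binding curve with excess polymerized tubulin T, fitted as fraction bound = Bmax × T/(Kd + T). I anticipate about 1 µM for the yeast graft and roughly ninefold weaker binding for our old fusion, though that factor is thinly supported.

Once I know the candidate stays soluble with microtubules alone and with kinesin on the same scaffold, I'll compare recruitment per bound fusion. Any state preference needs confirming with whole motors, nucleotide-free versus ATP plus vanadate.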